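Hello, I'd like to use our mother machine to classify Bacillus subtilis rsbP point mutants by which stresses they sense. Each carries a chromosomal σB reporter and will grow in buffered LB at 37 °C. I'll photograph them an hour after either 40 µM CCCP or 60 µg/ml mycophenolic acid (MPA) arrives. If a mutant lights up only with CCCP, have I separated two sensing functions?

Your classification rests on a negative at a single time, applied to two different stimuli. A cutoff that suits the quicker response puts anything still getting started into the failure column. Cancer lines given an inhibitor of the enzyme MTAP illustrate this: some look resistant on day six, when a sensitive line has already responded, but prove highly sensitive by day twelve.

Your MPA-treated cells are in the position of those late responders. Even wild type will look nearly uninduced, so an intact mutant could be credited with a selective defect.

At your doses, CCCP gives a transient signal that is half-maximal in about 20 minutes, whereas MPA needs about 190 minutes and gives a lasting one. Keep early imaging for CCCP. For MPA, follow wild type and mutants every 10 minutes for at least 10 hours, extending any trace that is still rising. Compare baseline-subtracted averages of four to six plateau frames, probably around six to eight hours for wild type.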